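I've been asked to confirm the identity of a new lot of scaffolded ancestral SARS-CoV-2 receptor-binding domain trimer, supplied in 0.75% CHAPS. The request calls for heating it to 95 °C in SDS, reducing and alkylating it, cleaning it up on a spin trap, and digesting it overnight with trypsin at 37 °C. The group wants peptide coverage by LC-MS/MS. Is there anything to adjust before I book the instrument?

A night at 37 °C makes me pause, because that is roughly where at least one of these trimers melts in 0.75% CHAPS, despite a reported value near 49 °C. Whether CHAPS is to blame remains open, and detergent findings aren't consistent across labs. If I needed folded protein afterwards, I would melt this lot with and without detergent and incubate below the start of the transition in my working buffer.

But this sample will already have been heated in SDS, with its disulfides broken and capped. The fold is deliberately gone before trypsin arrives. My answer comes from peptide masses and fragment spectra, and unfolding simply helps the enzyme reach its sites. Cooling would slow the digest and protect nothing I need.

What deserves my attention is routine: washing out both detergents so they don't suppress ionisation, and allowing for glycosylated peptides in the search. I'll book the instrument and digest overnight at 37 °C as requested.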